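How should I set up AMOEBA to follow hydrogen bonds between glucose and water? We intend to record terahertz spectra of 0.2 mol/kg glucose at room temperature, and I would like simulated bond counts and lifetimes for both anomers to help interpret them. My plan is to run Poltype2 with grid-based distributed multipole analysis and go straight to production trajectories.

Settle the hydroxyl oxygen quadrupoles before production. Poltype2 reduces them to 0.7 of their gas-phase values, which weakens the very interactions you want to follow. Glucose built this way has a hydration free energy around 4–5 kcal/mol less negative than the most-used reference, and the hydrogen bonds it donates to water break sooner than with full quadrupoles.

1. Read the oxygen multipole entries and confirm the factor. If it is 0.7, make a second file with each hydroxyl oxygen quadrupole component divided by 0.7. Leave charges and dipoles untouched.
2. Obtain β-glucose's hydration free energy from both files with matching settings. A pair near −20.5 and −26 kcal/mol calls for full quadrupoles. The original file wins if it gives about −25, or if the edited one lands several kcal/mol beyond −25.5. That benchmark is itself uncertain, and a rival value near −18 would favour the original.
3. Equilibrate each anomer at 0.2 mol/kg. Diffusion is realistic there with either file. If you later exceed 0.5 mol/kg, check it experimentally, because full quadrupoles aggravate the slow diffusion of concentrated glucose.
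4. Save frames often enough to resolve bond breaking, for example every 10 fs. Use one definition throughout, such as an oxygen–oxygen distance under 3.5 Å and a donor–hydrogen–acceptor angle over 150°.
5. Count donated and accepted bonds separately, and integrate their survival correlation functions to get lifetimes.
6. Report each anomer before averaging. With full quadrupoles, donated-bond lifetimes agree with an ab initio estimate for β-glucose but are longer than the estimate for α-glucose, which might reflect limited sampling in that estimate.

Assuming step 2 gives the expected pair, interpret your spectra with the full-quadrupole trajectories, and base your lifetime argument mainly on the β anomer.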